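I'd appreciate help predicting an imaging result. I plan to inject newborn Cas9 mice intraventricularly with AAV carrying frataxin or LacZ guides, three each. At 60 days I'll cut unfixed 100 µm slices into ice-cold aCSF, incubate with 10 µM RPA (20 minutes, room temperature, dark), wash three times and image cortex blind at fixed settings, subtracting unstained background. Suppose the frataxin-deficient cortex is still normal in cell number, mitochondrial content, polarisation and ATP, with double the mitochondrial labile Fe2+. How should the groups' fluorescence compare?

Let's follow the dye. RPA is a cationic rhodamine probe that accumulates in polarised mitochondria, where binding of Fe2+ to its phenanthroline group quenches fluorescence. More labile iron therefore means less light.

Could the frataxin-deficient slices look dim simply because they take up less dye? That would matter if they had fewer cells, fewer mitochondria or a weaker membrane potential. Here all three are normal, as is ATP, and loading conditions are identical, so we have no good reason to expect a systematic uptake deficit. Cutting injury and limited penetration will add variation, but should affect both groups similarly if we image promptly at matched depths. The iron-insensitive analogue RPAC on adjacent slices could confirm equal loading.

We should also ask whether the probe has room to respond. A large excess of dye would leave only a small fraction quenched, while near-complete quenching in controls would leave little signal to lose. Loading at 10 µM could compress the contrast, but washing removes excess extracellular dye, and nothing here suggests a complete loss of sensitivity. This mainly limits our ability to predict the size of the change.

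We should expect lower background-subtracted RPA fluorescence in the frataxin-guide cortex than in the LacZ cortex, reflecting greater quenching by mitochondrial Fe2+. Doubling the iron will not necessarily halve the signal, because the response depends on the ratio of dye to iron and on how much of the field is transduced. We would report relative dimming unless we calibrate the probe.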